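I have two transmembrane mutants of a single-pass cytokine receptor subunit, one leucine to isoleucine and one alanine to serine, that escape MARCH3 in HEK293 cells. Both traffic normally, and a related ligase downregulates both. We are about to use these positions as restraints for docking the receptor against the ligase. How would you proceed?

Escape mutants arise either when something necessary is lost or when something disruptive is introduced. Both kinds can be conservative, normally trafficked and ligase-specific, so postpone the docking. Convert the full hydrophobic segment to polyvaline of matching length, sparing the boundary anchors, juxtamembrane sequences and intracellular lysines. Once surface levels prove comparable, test MARCH3 on it beside wild type. Continued downregulation means the side chains you replaced are not needed. Escape, with the related ligase still effective, argues that the native sequence matters, although it would not establish contacts for your restraints.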